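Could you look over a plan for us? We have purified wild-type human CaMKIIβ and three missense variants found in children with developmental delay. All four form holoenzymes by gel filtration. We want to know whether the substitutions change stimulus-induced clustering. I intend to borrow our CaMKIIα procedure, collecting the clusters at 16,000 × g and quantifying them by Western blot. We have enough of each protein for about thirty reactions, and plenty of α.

Your reference protein is β, and its induced clusters largely remain in the supernatant at the force that collects α. They are probably smaller or less dense. With your plan, wild type could look inactive, leaving you unable to recognize a variant that has lost clustering. Make 100,000 × g your main measurement.

1. Pre-clear every stock at 100,000 × g for 45 min at 4 °C, and measure the concentration that remains. Gentler clearing could leave aggregates that later contaminate your pellets.
2. Induce each protein separately at 0.5 µM in low-salt buffer at pH 6.4, containing 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2. Allow 5 min at room temperature.
3. Give each its own non-induced control at pH 7.4 with EGTA, leaving out calcium, calmodulin and ADP.
4. Centrifuge equal volumes at 100,000 × g for 30 min at 4 °C.
5. Run a parallel set at 16,000 × g, including α as a positive control. Keep α in separate tubes, since it can carry β down.
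6. Blot equal proportions of pellet (P) and supernatant (S). Report P/(P + S) for induced and control samples, and the ratio between them.

Some free holoenzyme will sediment in the ultracentrifuge, but your controls measure that, whereas no calculation can restore clusters you failed to collect. If a control ends up mostly in the pellet, recheck that stock and shorten the run. These settings are workable, but have not been shown to be optimal.

Expect wild-type β to respond more weakly than α even at high speed. A variant that rises above its control at both forces makes large clusters, while one that rises only at the higher force probably makes smaller or looser ones. Describe that as an inference, because pelleting does not measure size directly.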